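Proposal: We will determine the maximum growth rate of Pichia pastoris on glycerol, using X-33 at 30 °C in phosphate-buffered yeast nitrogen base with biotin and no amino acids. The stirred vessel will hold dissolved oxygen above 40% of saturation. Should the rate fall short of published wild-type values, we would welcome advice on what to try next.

Review: Most people would blame aeration, but your oxygen control takes care of that.

I would question the assumption that the stock is normal. A lineage kept for convenience can harbour old damage, which then passes for baseline biology. A cricket colony used as the control for clock-gene knockouts can already lack much of that gene, so that some unedited animals keep time as badly as edited ones.

X-33 is similarly impaired before you begin. It descends from the histidine auxotroph GS115, and its His4 is still defective (C557G). In your medium, histidine synthesis may set the pace, giving a low rate that adjusting the glycerol won't cure.

Try L-histidine next, at 0, 40 and 80 mg/L, with matching precultures. Sample hourly, fit ln(OD) during exponential growth, and accept a dose once doubling it adds nothing. Run Y-11430 (CBS7435) alongside as the true wild type, because histidine cannot correct the more than 70 other mutations in X-33.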